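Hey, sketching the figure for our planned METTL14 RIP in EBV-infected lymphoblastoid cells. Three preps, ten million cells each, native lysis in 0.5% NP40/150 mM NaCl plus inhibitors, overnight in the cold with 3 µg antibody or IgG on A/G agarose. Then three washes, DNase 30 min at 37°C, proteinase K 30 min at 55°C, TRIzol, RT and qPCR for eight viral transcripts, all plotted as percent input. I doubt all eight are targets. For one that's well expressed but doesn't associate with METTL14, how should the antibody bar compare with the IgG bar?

These cells carry multiple EBV episomes, and primers within an exon would amplify that DNA too. To inflate your antibody bar, though, it would have to come down preferentially with METTL14 and survive both DNase and TRIzol partitioning. Mild lysis leaves most chromatin in the pellet anyway, so any remaining trace should be negligible beside a well-expressed transcript.

Draw the two bars low and about equal, with an antibody-to-IgG ratio near one and some scatter across the three preps. Abundant RNA sticks a little to agarose, so expect measurable signal in both, roughly a fraction of a percent of input. True targets should stand clearly above their own IgG bars.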